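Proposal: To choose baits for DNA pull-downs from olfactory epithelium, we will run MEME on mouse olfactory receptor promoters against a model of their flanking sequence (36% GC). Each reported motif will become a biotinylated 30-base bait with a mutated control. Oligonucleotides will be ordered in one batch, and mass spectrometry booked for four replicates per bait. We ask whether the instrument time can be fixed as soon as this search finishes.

Review: The booking depends on a complete bait list, and that list comes from one comparison with a baseline as biased as the sample. A baseline like this absorbs real signals that resemble it, leaving too little excess to stand out among all the patterns tried.

In these promoters, the casualties include AT-rich homeodomain sites. You would book too few runs and have no bait designed for the proteins that bind them. Replication cannot make up for a missing bait.

Before booking, repeat the search with a background from all mouse promoters, which can recover AT-rich motifs that the matched one hides. Merge the candidates from both runs, and only then control for composition. Ask whether each motif exceeds its count in 10,000 dinucleotide-preserving shuffles, is commoner near the start site than in an equal upstream window, and is more conserved than other promoter bases, correcting for the number of motifs. Favour those passing all three, inspect position plots before dropping others, and book eight samples for each motif retained.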